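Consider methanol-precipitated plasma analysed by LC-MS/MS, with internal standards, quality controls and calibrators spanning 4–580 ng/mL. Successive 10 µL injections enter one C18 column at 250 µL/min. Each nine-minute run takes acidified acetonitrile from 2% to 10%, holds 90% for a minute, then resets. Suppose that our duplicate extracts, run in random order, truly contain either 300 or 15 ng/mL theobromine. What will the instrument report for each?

I'm wondering first about a 15 ng/mL extract injected straight after a 300 ng/mL one. Carryover of 1% would add 3 ng/mL, a noticeable 20% error. But theobromine is small, polar and weakly retained on C18, and a minute at 90% acetonitrile should clear it from the column. With ordinary needle washing, I would roughly expect 0.1% or less, adding at most about 0.3 ng/mL. A blank after the top calibrator would confirm that.

I also think about paraxanthine and theophylline, which share theobromine's mass and may be present in plasma. They would have to coelute and give the monitored fragment to inflate the result. Theobromine normally elutes before both on a shallow gradient like this one, and it fragments differently, so substantial interference is unlikely.

Both concentrations lie within the calibration range, with the lower almost four times the bottom standard, and the internal standards should compensate for most recovery and ionisation differences. I expect readings close to 300 and 15 ng/mL, typically within roughly 10 to 15%, with agreeing duplicates and the twentyfold difference preserved regardless of injection order.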